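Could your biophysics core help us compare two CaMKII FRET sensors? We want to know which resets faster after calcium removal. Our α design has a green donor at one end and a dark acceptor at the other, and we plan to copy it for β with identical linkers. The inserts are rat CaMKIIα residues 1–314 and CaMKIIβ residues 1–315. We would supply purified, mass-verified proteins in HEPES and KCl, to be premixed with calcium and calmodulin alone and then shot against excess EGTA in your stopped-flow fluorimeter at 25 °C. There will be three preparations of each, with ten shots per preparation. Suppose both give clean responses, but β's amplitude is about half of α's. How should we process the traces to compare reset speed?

Both inserts contain the kinase domain and regulatory segment but lack the hub, so I expect monomers reporting their own conformations. Without ATP there is no autophosphorylation to trap calmodulin. After mixing with EGTA, the traces should follow calcium loss, calmodulin release and closure, which together make up the reset being compared.

With a dark acceptor, the detector sees only donor brightness. The size of the change depends on fluorophore distance, orientation and acceptor maturation, none of which identical linkers guarantee. Donors with immature acceptors would add steady background, shrinking the fractional response without altering its rate. Half the amplitude therefore says little about speed, although raw initial slopes would make β look twice as slow at equal rates.

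Other things can also dim a green donor. Bleaching should be minor over a short record at modest illumination, and chloride stays constant if both syringes share a buffer. Dilution is over within the mixing time. EGTA releases protons as it binds calcium, but adequate HEPES should absorb them, and any residual effect should be an early step.

A very fast β phase could hide in the dead time, leaving only half the response visible. That seems unlikely, since calmodulin release should take much longer than a few milliseconds, but clean traces alone cannot exclude it.

I would average the ten shots per preparation and fit an exponential with free rate, amplitude and offset, adding a second phase only for reproducible residual structure. I would compare the fitted half-times using three preparations per sensor as the replicates, overlay traces scaled from one to zero by their own amplitudes, and report amplitudes separately. My one check would be shooting each premix against matched calcium buffer, to confirm that the fits extrapolate to the true starting brightness. I am confident that this compares reset speed fairly despite the smaller β response.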